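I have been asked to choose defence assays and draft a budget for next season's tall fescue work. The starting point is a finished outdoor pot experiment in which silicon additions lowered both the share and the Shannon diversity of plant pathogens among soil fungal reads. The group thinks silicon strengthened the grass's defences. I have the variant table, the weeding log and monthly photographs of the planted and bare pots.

These assays only make sense if the fungi that declined can attack fescue. The guild total cannot tell me that, since a parasite of moss gets the same label. Our weeding would have left moss in place. Even absence from bare pots would settle nothing, because grass shade may be what lets another host thrive.

So the budget waits. I will score moss, liverworts and weeds in the photographs, then divide each variant's treatment difference in mean relative abundance by the guild's difference. For the largest contributors, I will verify the identification and read the host records.

The deciding step is to rerun both models without the dominant taxon and any specialists on other plants, comparing effect sizes with the originals. Diversity needs this too, since one abundant taxon alters evenness.

If the decline holds across plausible fescue pathogens, or the dominant taxon is itself one, I will cost the assays. If it rests on a moss parasite, I will first budget for sequencing moss and fescue separately, since host records only give me a suspect.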